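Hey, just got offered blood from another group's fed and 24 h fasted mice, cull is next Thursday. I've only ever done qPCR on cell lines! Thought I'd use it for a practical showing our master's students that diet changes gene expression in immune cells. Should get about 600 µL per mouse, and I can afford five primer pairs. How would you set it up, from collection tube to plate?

I'd lyse the red cells, extract total leukocyte RNA and give the students cDNA you have already tested. Mouse blood may not show the textbook fasting response, so ask for snap-frozen liver as a backup, plus weights and ketones. Aim for five or six mice per group.

Order validated, intron-spanning primers now. I'd choose Rplp0 and Hprt as references, Fkbp5 for the fasting rise in corticosterone, Ccr2 for the expected fall in circulating monocytes, and the lipid synthesis regulator Srebf1, which should fall with insulin in both liver and mononuclear cells. Skip PPARα targets such as Cpt1a, which should rise in liver but may stay flat in mouse blood. These responses vary between labs, and your prep also contains granulocytes, so check that Srebf1 falls before building the class around it.

Rehearse on spare blood if you can. On Thursday, alternate fed and fasted mice and collect into EDTA tubes, since heparin inhibits PCR. Invert immediately, keep on ice and process within an hour. Add ten volumes of ammonium chloride lysis buffer for about five minutes, top up with cold PBS and spin at 400 g for five minutes. Repeat if the pellet is very red, then wash, dissolve in 350 µL of your RNA kit's lysis buffer and freeze at -80°C. If you can't process promptly, use animal blood stabilization tubes with their matching kit.

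Extract on micro columns with DNase and elute in about 15 µL. Expect much less than from cell lines, perhaps a few hundred nanograms, with fasted mice giving the least. Reverse transcribe equal amounts, say 100 ng in 20 µL, and dilute fivefold.

Use 2 µL per 10 µL SYBR reaction with 300 nM primers, running 40 cycles of 95°C for 15 seconds and 60°C for a minute, then a melt curve. Four mice per group with five genes in duplicate fill 80 wells, leaving room for water and no-RT controls. Extra mice cover failed preps.

Have the students calculate ΔΔCt against the fed mean, then ask whether lower Ccr2 would mean less RNA per cell or fewer monocytes. A blood smear or differential count from each mouse will help them argue it out.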